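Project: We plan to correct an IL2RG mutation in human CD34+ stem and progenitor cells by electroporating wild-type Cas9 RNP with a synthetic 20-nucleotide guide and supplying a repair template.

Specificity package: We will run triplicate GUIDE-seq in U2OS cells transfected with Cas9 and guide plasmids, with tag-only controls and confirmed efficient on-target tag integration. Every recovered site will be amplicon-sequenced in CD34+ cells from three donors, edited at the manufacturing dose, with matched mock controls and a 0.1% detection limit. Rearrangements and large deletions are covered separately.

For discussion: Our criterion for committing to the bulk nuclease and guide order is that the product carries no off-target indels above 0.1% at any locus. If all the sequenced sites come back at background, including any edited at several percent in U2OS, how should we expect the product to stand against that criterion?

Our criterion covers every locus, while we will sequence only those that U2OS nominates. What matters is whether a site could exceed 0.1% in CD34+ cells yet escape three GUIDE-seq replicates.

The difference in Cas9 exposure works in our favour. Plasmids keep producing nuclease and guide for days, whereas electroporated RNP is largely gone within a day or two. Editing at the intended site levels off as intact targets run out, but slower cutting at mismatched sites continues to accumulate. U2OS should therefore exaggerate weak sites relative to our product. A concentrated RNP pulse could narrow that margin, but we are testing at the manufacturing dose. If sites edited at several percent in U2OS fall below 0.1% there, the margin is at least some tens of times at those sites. But does absence from the GUIDE-seq list mean that a site is cut less than those on it? Recovery requires a break to take up a tag and then be sampled, so a site with modest editing could be missed even when on-target tagging is efficient. Chromatin, repair and delivery also differ in progenitors, so the margin at one locus need not hold at another. Three replicates share those biases. With wild-type Cas9, one overlooked site at a few tenths of a percent is plausible, and that would fail us.

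A clean result would therefore clear only the sequenced sites, and the product could still exceed 0.1% elsewhere. We need candidates chosen independently of U2OS. We should search the genome for sites with a suitable PAM and up to about three mismatches, keep them whether or not GUIDE-seq saw them, and deep-sequence them in the same edited and mock CD34+ samples. The bulk order waits for that result. If any site is reproducibly edited, we should retest with high-fidelity Cas9 before choosing which nuclease to buy.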